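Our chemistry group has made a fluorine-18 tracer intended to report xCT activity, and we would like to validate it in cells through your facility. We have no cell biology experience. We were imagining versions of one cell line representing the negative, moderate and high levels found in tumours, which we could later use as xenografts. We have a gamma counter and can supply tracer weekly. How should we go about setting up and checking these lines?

I'd knock out SLC7A11 (xCT) in one tumour line, then restore it at two levels by lentivirus. A549 is a reasonable choice because it xenografts well and expresses CD98hc, xCT's essential partner. Allow three to four months, with the facility handling the cell work.

Make and sequence-confirm two or three CRISPR knockout clones, growing them with 50 µM 2-mercaptoethanol, since they usually die without it. Give one empty vector, or xCT at several levels using weak and strong promoters. Choose the two whose carbon-14 cystine uptake per cell matches ordinary A549 (moderate) and a tumour line such as H460 (high), assayed together. They may need stronger bands on a blot than those references, because added xCT tends to transport less per unit of protein, probably through competing with other transporters for CD98hc to reach the surface. If uptake plateaus below your high target, try adding CD98hc. Authenticate, test for mycoplasma and freeze stocks early.

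For tracer runs, seed 100,000 cells per well in 24-well plates the day before. Rinse, add about 100 kBq in warm, amino-acid-free buffer, and sample triplicates at 5, 15, 30 and 60 minutes. Wash three times ice-cold, lyse in 0.1 M NaOH, and report decay-corrected percentage of added activity per mg protein. Repeat over three deliveries. Uptake should follow cystine transport and fall to knockout levels with 10 µM erastin.

Pilot tumour growth before imaging, as the knockout may engraft poorly. If so, use a naturally low-expressing line with xCT added, again choosing levels by uptake. Meanwhile, test ordinary A549 cells with and without erastin for an early answer on whether the tracer works.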